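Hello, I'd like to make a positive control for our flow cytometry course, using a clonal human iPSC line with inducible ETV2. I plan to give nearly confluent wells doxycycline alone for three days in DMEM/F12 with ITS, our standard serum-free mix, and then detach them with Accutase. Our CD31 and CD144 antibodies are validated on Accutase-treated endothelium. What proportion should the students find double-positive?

You might fear that the enzyme will strip the markers, but your antibody validation covers that. Look instead at the supplement that comes along by habit. Additives included just to keep cells well can also be signals, and so can influence what a culture becomes.

The I in ITS is insulin, which lowers purity when ETV2 is the sole driver, for reasons that aren't settled. I can't give you a figure for your mix, but expect more negative cells than you need have, and students who blame their staining for them. Changing to Advanced DMEM/F12 wouldn't rescue you, as it also contains insulin and gives around 30%.

For a control that is over 95% double-positive, use plain DMEM/F12 with no insulin from any source. Keep the wells dense, at about 2 million cells seeded per six-well well. Rinse off the maintenance medium, give 1 µg/mL doxycycline with daily changes, and harvest at 72 hours. Plate spare wells, because you'll recover fewer cells than you seeded.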